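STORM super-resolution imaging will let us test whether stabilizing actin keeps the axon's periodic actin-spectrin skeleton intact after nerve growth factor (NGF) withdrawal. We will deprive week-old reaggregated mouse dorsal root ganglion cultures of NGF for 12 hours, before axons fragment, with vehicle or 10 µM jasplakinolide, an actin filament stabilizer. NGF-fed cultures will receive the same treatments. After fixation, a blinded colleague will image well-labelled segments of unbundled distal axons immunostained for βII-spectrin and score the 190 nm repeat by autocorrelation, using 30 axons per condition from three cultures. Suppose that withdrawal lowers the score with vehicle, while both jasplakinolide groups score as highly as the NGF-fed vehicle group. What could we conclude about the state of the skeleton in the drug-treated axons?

The score comes from the positions of βII-spectrin labels along selected stretches of axon. A high autocorrelation means that those labels recur every 190 nm. Getting from there to an intact skeleton requires that the normal amount of spectrin is still present and that the selected stretches represent the axons as a whole.

Autocorrelation is normally scaled to the signal's own mean and variance, so it is largely insensitive to quantity. If half the spectrin tetramers disappeared while the rest stayed in register, the peaks would shrink but keep their spacing, and the score could barely change until counting noise became important. This is plausible here, because jasplakinolide holds actin filaments together but need not stop spectrin from being cleaved or removed after NGF withdrawal. Stabilized rings could keep a depleted population neatly aligned. Choosing well-labelled segments compounds the difficulty, since the most depleted stretches would be passed over. Blinding does not prevent that, and the lower vehicle score shows only that the method detects disorder.

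A direct drug artefact is less troubling. Jasplakinolide competes with phalloidin, but the label here is a spectrin antibody, and the NGF-fed drug group shows that treatment alone does not inflate the score. Fragmentation should not bias sampling much either, because fixation precedes it. The thirty axons are nested within three cultures, which limits claims of exact equivalence, but a large rescue seen in each culture would remain credible.

The supportable conclusion is that the spectrin remaining in well-labelled, drug-treated segments retains its periodic arrangement. That reading is fairly secure, but the skeleton could still have lost much of its material, and these data cannot say whether it has. Before calling it intact, measure βII-spectrin intensity per unit axon length in all four groups, with identical staining and imaging, choosing axons through an independent marker. Normal abundance together with normal periodicity would justify the stronger claim.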